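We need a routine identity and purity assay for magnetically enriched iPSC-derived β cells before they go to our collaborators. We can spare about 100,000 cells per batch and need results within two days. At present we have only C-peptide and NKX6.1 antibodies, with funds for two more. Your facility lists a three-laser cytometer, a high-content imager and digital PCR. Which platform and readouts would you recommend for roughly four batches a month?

Use the cytometer, and buy directly conjugated glucagon and somatostatin antibodies. Flow measures coexpression in individual cells within a day, and these additions reveal α, δ and polyhormonal cells. Somatostatin is especially useful if you enrich by CD26 depletion and CD49a capture, since δ cells can follow the β cells. They don't always, so check the somatostatin-positive, C-peptide-negative fraction in your own batches.

Stain about 70,000 cells with a fixable viability dye, fix in 4% paraformaldehyde for 15 to 20 minutes, then permeabilize and stain with all four antibodies. Keep the remainder for an unstained control or repeat. A V-bottom plate and BSA in the washes limit losses. Use compensation beads, and bank fixed, unenriched cells for titration, fluorescence-minus-one controls and a reference in every run.

Acquire at least 10,000 viable singlets. Report C-peptide and NKX6.1 double positivity as identity, and the percentage of all viable cells that are double-positive and lack both other hormones as purity. Include viability, each contaminating population and the unassigned fraction. Reasonable provisional limits are 70% double-positive and 85% viable, to be revised with your collaborators after five to ten batches.

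If many cells are NKX6.1-positive but C-peptide-negative, suspect enterochromaffin-like cells and make SLC18A1 your next purchase. The imager is better if wash losses leave too few cells for flow, while digital PCR cannot give you cell percentages.

If you reaggregate before shipping, sample afterwards, since composition can shift.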